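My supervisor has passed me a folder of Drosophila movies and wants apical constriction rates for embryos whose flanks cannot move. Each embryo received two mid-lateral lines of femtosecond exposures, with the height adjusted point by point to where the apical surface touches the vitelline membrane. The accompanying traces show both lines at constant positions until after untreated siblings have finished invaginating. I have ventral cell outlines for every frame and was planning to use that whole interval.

I should use the whole interval and treat these embryos as restrained on both sides. The circumstance that would make me shorten it is a line coming free partway through. That is expected when the beam is aimed 2–5 μm down into the cells, since the tissue then holds for a time before slipping back toward its normal motion. An average over such a movie would mix restrained and released behaviour.

These exposures, however, were delivered right where tissue meets membrane, with the height corrected along the curve of the egg. That is how a durable bond is made. The traces already provide the routine confirmation for each embryo, because they extend through the stage when free lateral ectoderm would have travelled roughly 35 μm. I have no reason to trim frames or request new embryos.

I will divide each ventral cell's apical area by its starting value, take the slope over the constriction phase, and average within each embryo. Then I will compare those rates with the untreated siblings at matching stages.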